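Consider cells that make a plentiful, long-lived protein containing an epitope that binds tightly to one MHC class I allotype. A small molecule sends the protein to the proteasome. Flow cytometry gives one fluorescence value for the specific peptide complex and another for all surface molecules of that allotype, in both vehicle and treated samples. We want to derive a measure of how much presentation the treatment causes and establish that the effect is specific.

Begin with how a complex reaches the surface. Class I needs a suitable peptide for efficient export and stability. If peptides are plentiful, a new epitope mostly displaces others. If they are limiting, it can rescue molecules that would otherwise never accumulate there. A degrader converts many hours of stored protein into peptide at once, so one strong epitope can raise its allotype's total.

Let S be the background-corrected epitope signal and T the total, with 0 denoting vehicle and 1 denoting treatment. The induction is F = S1/S0, and the total changes by G = T1/T0. Normalizing gives (S1/T1)/(S0/T0) = F/G. Whenever the epitope adds complexes, G exceeds one and the ratio understates induction. Requiring a flat total would likewise reject a real response. The procedure follows from this.

1. Sample from about 30 minutes to a day, because presentation can peak near two hours and fade as the pool empties.
2. Measure the antigen, the complex, the presenting allotype and an allotype that cannot bind the epitope, using allotype-specific antibodies.
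3. Compare degrader with vehicle in expressing and parental cells. Include untagged antigen, whose abundance and presentation should not change.
4. Subtract the fluorescence of stained antigen-free cells to obtain S. The degrader-dependent percentage is 100 × (S1 − S0)/S1, or 100 × (1 − S0/S1). Report the totals separately.
5. Read the pattern. A rise only in the presenting allotype, and only with degradable antigen, supports increased peptide supply. A rise in parental cells indicates an antigen-independent drug effect. If both allotypes rise only in expressing cells, consider additional epitopes or consequences of losing the target.

Peptide limitation is an inference, and the rise in total has been shown in only one macrophage line. Measure G yourself, since it may stay near one with scarce antigens, weak binders or a saturating peptide supply.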